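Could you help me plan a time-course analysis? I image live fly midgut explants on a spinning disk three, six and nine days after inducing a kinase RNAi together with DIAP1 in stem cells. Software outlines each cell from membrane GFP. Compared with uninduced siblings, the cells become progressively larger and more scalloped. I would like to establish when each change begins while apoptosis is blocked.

Add a parallel time course inducing just DIAP1. Your switch turns on two transgenes, and DIAP1 can enlarge stem cells without any RNAi, so uninduced siblings cannot tell you which is responsible. Date the size phenotype from when areas exceed those of same-day DIAP1-only explants.

Scalloping also increases with size, so growth could masquerade as the onset of a shape defect. At each day, select similarly sized cells from both series and compare gut medians of 4π × area/perimeter². Date the shape phenotype from when those values separate.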